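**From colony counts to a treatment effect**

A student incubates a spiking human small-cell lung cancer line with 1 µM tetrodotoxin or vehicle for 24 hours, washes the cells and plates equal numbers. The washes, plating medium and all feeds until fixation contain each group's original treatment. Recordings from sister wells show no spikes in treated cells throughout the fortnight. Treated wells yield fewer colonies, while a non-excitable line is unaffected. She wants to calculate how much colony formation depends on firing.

Suppose N cells are plated and each founds a colony with probability p. The expected count is C = Np, so C/N estimates p.

That probability reflects conditions over the whole growth period. Write it as p(a), where a is electrical activity after plating. Vehicle wells estimate p(normal), and the question calls for comparing this with p(silent).

Treated wells would fail to supply p(silent) if the cells were released into drug-free medium. Having compensated for a day of silence, they could become hyperactive, and the count would then estimate p(elevated).

Here, however, every wash and feed contained tetrodotoxin, and the recordings confirm that it kept working. The cells were never released, so the ordinary ratio applies:

R = p(silent)/p(normal) = (treated colonies/N)/(vehicle colonies/N).

Because seeding was equal, N cancels. She should divide the treated count by the vehicle count within each independent experiment and report 1 − R as the fractional reduction, with a confidence interval across experiments. Given the unaffected non-excitable line, a ratio reliably below one supports her reading that firing promotes colony formation.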